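A binding-site mutant should reveal what a cell loses without that interaction. The traditional mutant of a stress-signal site in bacterial RNA polymerase, however, leaves key contacts intact. It understates the site's importance after DNA damage, possibly because binding lingers.

Withholding inducer should likewise silence a gene. Yet stationary Haloferax cells leak enough self-assembling fluorescent protein to form spots, probably because each needs very little. Neither baseline can be assumed empty.

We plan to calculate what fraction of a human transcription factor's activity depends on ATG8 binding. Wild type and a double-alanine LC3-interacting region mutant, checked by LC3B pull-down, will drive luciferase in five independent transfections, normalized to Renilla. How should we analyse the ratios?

The calculation needs a true zero, since any surviving activity gets counted as independent.

| Part | Polymerase | Haloferax | Our plan |
|---|---|---|---|
| Assumed zero | Traditional mutant | No inducer | Two alanines |
| Remainder | Possible binding | Leaked protein | Possible binding to other ATG8s |
| Readout | Survival | Spots | Luciferase |

Thus one minus the mutant-to-wild-type ratio could badly underestimate dependence.

Although evidence is confined to one protein, a double-alanine mutant can lose LC3B while preserving most ATG8 interactions and nearly full activity. Construct a ten-residue deletion of the core and C-terminal flank too, sparing folded regions. Test both against all six paralogs, dividing recovered protein by its input and by recovered bait, relative to wild type. Estimate dependence within each transfection, using only a mutant with binding strongly reduced throughout and normal abundance, localization and DNA binding.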